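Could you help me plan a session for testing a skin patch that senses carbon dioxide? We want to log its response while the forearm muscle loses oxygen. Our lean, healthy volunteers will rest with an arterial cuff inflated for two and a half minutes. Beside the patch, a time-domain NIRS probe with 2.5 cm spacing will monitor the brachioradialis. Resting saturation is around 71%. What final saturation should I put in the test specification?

People usually borrow a continuous-wave slope or calculate one from oxygen consumption, which can overstate a time-domain fall about 2.5-fold. Reported saturation depends on the sampled volume and algorithm, and deeper sensing need not mean faster desaturation.

For your setup, plan on about 4 points per minute. Baseline minus rate times duration gives 71 − 4 × 2.5 = 61%, whereas a clinical oximeter's slope could suggest the mid-40s. Evidence across instruments is thin, so check the first-minute slope on your own device, with the finger pulse confirmed absent, before fixing the specification.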